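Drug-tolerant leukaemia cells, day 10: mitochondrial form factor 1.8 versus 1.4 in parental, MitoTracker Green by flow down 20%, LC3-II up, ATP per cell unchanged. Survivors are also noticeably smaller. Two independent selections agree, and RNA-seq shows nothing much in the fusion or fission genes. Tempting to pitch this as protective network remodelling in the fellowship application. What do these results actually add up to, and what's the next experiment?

Your mitochondria are reproducibly less circular, which establishes neither elongation nor protection. If parental mitochondria are mostly dots, plausible at 1.4, budding during fission could also raise form factor. Smaller cells could explain the MitoTracker drop and alter segmentation, LC3-II can reflect increased autophagy or blocked clearance, and steady ATP says little about flux. Flat RNA-seq doesn't exclude remodelling, which is largely post-translational.

Next, establish the direction. Inspect raw images for tubules, buds or clusters, and size parental and day 10 mitochondria by electron microscopy. Smaller profiles support fragmentation, longer ones elongation. Alongside, measure mitochondrial volume per cell volume in 3D, and LC3-II with and without bafilomycin.

Then inducibly knock down DRP1 if fragmented, or OPA1 or MFN1/2 if elongated (cross-checking with DRP1 overexpression), in established survivors and parental cells, with and without drug. Confirm the shape reverses, then measure survival and regrowth. Selective loss of tolerance would support protection.

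For the fellowship, write that "drug-tolerant cells show altered mitochondrial morphology", and make protection the hypothesis your aim tests.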